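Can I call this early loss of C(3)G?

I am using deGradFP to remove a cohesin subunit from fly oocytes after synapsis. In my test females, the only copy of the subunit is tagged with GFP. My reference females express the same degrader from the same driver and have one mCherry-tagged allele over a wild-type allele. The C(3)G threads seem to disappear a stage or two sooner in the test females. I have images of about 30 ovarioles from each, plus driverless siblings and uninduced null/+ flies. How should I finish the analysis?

A quick verdict that your reference flies are partly depleted would be wrong, and it would cost you a good control.

That worry applies when a heterozygote's tagged product is actually destroyed. A GFP-tagged/+ female expressing the degrader assembles her synaptonemal complex with some vulnerable cohesin and then loses it. Despite her wild-type allele, she can show something like half the full defect, so using her as the baseline shrinks the apparent effect.

Your reference allele carries mCherry, however. The deGradFP nanobody binds GFP and close variants such as YFP, and it does not recognize mCherry. No cohesin is targeted in those females, so analyze the experiment as you intended.

First, hide the genotype labels and look at the youngest oocytes. Normal threads there show that the complex was built before it was lost.

Second, assign stages from egg chamber size, measured in the equatorial plane.

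Third, give every ovariole one score, which is the stage when C(3)G has dispersed into the nucleoplasm and only dots remain on the chromatin. Those dots include persistent centromeric patches and do not count as an intact complex.

Fourth, run a Mann-Whitney test between test and reference females, and compare each with its driverless siblings. Report the size of the shift along with the P value.

Fifth, put the reference, driverless and null/+ distributions side by side. If they match, degrader toxicity and reduced dosage are unlikely explanations, and an earlier endpoint in the test females supports a role in maintenance. Cleavage at two separate positions would be a useful independent confirmation.

The intermediate phenotype of degradable heterozygotes is not a universal rule, as the evidence is narrow and findings differ between labs. If you ever use GFP-tagged/+ flies, measure it yourself against the same genotype without the driver.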